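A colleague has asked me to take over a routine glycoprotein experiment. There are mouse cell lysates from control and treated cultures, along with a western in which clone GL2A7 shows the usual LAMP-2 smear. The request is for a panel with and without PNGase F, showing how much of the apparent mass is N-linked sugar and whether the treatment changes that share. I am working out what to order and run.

I should use a LAMP-2 antibody already shown to bind the deglycosylated mouse protein. With GL2A7, my default expectation is a smear before PNGase F and nothing afterward, even though the polypeptide is still there. That would leave me no second mass to subtract. The sugar-free cytoplasmic tail is the sensible target for a replacement, provided I check isoform specificity.

I will still run GL2A7 on a duplicate membrane. Support for its failure is thin, and not every lab finds the same thing, so I want to see how it behaves in my hands. It also remains useful for undigested material.

Next comes the expected size, which is the number of residues in the mature chain times 0.11 kDa, plus something for O-glycans. That puts the product around 40-50 kDa, down from around 100-110.

Every sample needs a mock partner, denatured and incubated the same way with the enzyme left out. Every digest also needs a control glycoprotein. LAMP-1 detected with C54H11 will do, as that clone tolerates digestion.

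I want my reading of a blank settled in advance. Losing both mock and digest sends me looking for proteases or a handling error. Losing only the digest, with LAMP-1 bright and lower down, points to recognition, and I confirm that by finding LAMP-2 with the independent antibody. The blank itself cannot tell me the reaction went to completion or how much protein remains.

For the panel, I will subtract the digested mass from the mock mass, using the replacement antibody, to estimate the apparent N-glycan contribution. If the conditions differ beforehand and line up afterward, the treatment has altered N-glycosylation.

If ordering is impossible, Endo H offers a narrower experiment with no reported loss of GL2A7 signal. It cuts only high-mannose and hybrid chains, so greater sensitivity suggests less maturation in the Golgi. I would have to tell my colleague that it cannot supply the mature protein's core mass.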